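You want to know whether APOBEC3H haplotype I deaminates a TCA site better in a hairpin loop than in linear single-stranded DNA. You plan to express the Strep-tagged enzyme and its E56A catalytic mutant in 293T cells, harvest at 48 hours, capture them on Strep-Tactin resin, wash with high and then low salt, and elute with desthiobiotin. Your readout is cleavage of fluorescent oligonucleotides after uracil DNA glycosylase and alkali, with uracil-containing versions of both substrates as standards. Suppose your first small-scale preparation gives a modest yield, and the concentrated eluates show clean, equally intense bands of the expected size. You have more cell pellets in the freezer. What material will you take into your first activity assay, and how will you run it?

The eluates contain clean, equally intense bands, so I have matched wild-type and E56A preparations. A modest yield is unsurprising for the unstable haplotype I protein, and a fluorescent cleavage assay needs little material. The straightforward move is to add these eluates directly to the oligonucleotides.

Were the wild type then to look as dead as the mutant, my first suspect would be RNA. APOBEC3H binds cellular RNA tightly, dimerizes around a short duplex, and is inhibited by bound RNA that competes with DNA. High salt is unlikely to strip all of it, and a protein stain would not reveal it. Nothing in this preparation digests RNA, so I expect inhibition, and processing more pellets identically would reproduce it.

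Other explanations worry me less. Desthiobiotin elution is gentle, and the small tag is unlikely to block catalysis. Contaminating nucleases or deaminases should show up with E56A. Poorer glycosylase cleavage in the loop could distort the comparison, but the uracil standards cover that. Crude lysate might preserve more enzyme, but it would bring DNA-binding proteins that could favor one substrate.

RNase A should remove the accessible inhibitory RNA while sparing the protected duplex that helps stabilize the protein. Treating just before the reaction avoids further purification losses and limits the time available for aggregation.

I will use the existing eluates and leave the pellets frozen. Equal amounts of each will get RNase A at about 0.1 mg/mL for 15 minutes at 37 °C, followed by 100 nM hairpin or linear substrate with matching bases around the TCA, in low-salt buffer near pH 7. I will sample from 5 to 120 minutes, stop with heat, apply glycosylase and alkali alongside the standards, and compare early rates on a denaturing gel. My one added check is a wild-type reaction without RNase. I am fairly sure that digestion will help, and moderately confident that this small preparation will give measurable rates on both substrates.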